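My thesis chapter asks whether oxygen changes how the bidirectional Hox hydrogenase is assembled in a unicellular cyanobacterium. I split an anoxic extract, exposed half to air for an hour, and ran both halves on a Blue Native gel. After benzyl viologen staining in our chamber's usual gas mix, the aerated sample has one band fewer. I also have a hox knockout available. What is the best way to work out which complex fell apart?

It may still be intact. Oxidized [NiFe] enzymes use hydrogen for reactivation as well as turnover, and a chamber's 3–4% provides only around 30 µM in solution. A complex can stay blank at that level and still stain when hydrogen is plentiful. Your untreated lane may be missing forms too.

Run both halves and the knockout again on two cold, anoxic gels, at 200–400 µg per lane. Before leaving the chamber, enclose one in a gas-tight vessel of anoxic buffer plus 1 mM benzyl viologen. Gas it with 100% H2 somewhere safely vented, leave it under pure hydrogen, and image it through the vessel until nothing new develops. Stain the other as before, for equally long.

If the band returns, your original loss depended on the staining gas. If it does not, slice the lanes for mass spectrometry and look for a shift in subunit distribution, since lost activity alone does not establish disassembly. This behaviour is known only qualitatively, from one enzyme, and its mechanism is unsettled.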